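A zebrafish ventricle bathed in JNJ303 takes longer to reset electrically after each beat. Because the compound blocks the potassium current IKs in mammals, it is tempting to use the delay as a measure of IKs. The fish channel, however, is almost insensitive to it, and an unidentified target is probably responsible.

Hitting the right target is no guarantee either. DAPT really does block Notch signalling in endothelial cells, but it can also weaken the calcium influx evoked by activating the channel Piezo1. A response lost under DAPT may thus owe part of its loss to calcium.

Subtracting treated from untreated gives the effect of the chemical, which can exceed the contribution of its nominal target.

Exercise.

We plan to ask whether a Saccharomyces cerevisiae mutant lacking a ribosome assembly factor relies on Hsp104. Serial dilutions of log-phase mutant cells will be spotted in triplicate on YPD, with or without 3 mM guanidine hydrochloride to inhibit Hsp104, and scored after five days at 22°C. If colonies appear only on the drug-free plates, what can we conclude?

Solution. The design rests on the same subtraction, so any additional way in which the inhibitor restrains growth will be booked to Hsp104, as the lost calcium is booked to Notch. The mutant could appear wholly dependent on a chaperone that it does not need. We could conclude only that guanidine inhibits it under these conditions.

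The fact to learn is that guanidine's toxicity varies sharply with temperature, for reasons still unsettled. Wild type hardly notices 3 mM at 30°C, but at 22°C it grows slowly or forms no colonies. Diluted spots suffer more than streaks, so a growing streak would be no defence.

Redesign the test with mutant and wild type spotted together on 0, 0.5, 1, 2 and 3 mM at 22°C. At a dose where wild type grows reasonably, divide each strain's growth with drug by its growth without, and compare the ratios. A lower ratio in the mutant indicates extra drug sensitivity. To call that Hsp104 dependence, delete HSP104 in the mutant and require the defect to recur on drug-free plates.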